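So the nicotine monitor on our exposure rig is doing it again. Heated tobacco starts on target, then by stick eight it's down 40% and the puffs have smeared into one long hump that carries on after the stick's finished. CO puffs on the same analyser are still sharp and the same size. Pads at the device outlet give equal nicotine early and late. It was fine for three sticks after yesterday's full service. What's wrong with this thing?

Most likely, glycerol and water are building up in the sampling path, and that film soaks up nicotine and releases it slowly. The pads clear the device, and the sharp CO puffs argue against a leak or flow fault. Yesterday's service probably removed the deposit, but each stick rebuilds it.

For now, trust the first three or so sticks on a clean path, and don't discard them as conditioning. Integrate each whole signal, tail included. Once nicotine falls or starts lagging CO, clean the lines and change the filter.

My first suspect is a cold spot, such as a bare union, probe tip, failed heater section or the point where cold dilution air enters. Run a thermocouple along the whole path with flow on, because the controller only knows the temperature at its own sensor. Heat and insulate any gaps, aiming for about 160 to 180 °C if the parts and analyser allow, and preheat the dilution air on the monitor branch.

The other likely place is an inlet filter collecting droplets, especially if it is unheated. Fit a fresh element in a heated holder, with enough hot line upstream to evaporate the aerosol first.

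To tell them apart, run sticks until the hump appears, then change only the filter. If the puffs sharpen immediately, that's your sink. If not, swap or clean one section at a time, starting with the coldest. Rinse the removable parts with water and then isopropanol, dry them, and purge hot until nicotine returns to baseline. Replace any silicone tubing with a short length of deactivated stainless steel while you're there.

If you can't heat everything, dilute more at the takeoff while keeping nicotine quantifiable, purge between sticks and use pads at the exposure point for dose. Heating may not cure it, so prove any fix over at least ten sticks, since cleaning alone buys you three. Use heated tobacco for that test, because cigarettes can read steadily on the same path.

Don't turn up the exposure to compensate for the low reading. Compare early and late pads at the exposure point first, because if the deposit is in tubing shared with the exposure chamber, the delivered dose may have drifted too.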